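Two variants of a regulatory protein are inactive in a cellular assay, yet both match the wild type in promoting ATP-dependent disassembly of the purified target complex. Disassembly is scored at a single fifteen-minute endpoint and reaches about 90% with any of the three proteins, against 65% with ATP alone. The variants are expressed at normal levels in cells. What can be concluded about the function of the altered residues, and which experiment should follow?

You can conclude only that the residues are not essential for stimulation under these conditions. ATP alone gives 65% and 90% is probably the plateau, so a much slower variant could look normal.

1. Run a time course next, sampling at 0, 0.5, 1, 2, 5 and 15 minutes, including ATP alone and no ATP.
2. Titrate each protein from your current concentration down a hundredfold, since excess can mask weak binding. Compare initial rates after subtracting the basal rate.
3. If basal disassembly remains too fast, lower the temperature. If the regulator might speed ADP release, try preloading the complex with 10 µM ADP and 10 mM MgCl2, since ADP lost during purification would let ATP bypass that step. Check that preloading slows basal disassembly and wild type restores it before comparing variants.

Should the variants still match wild type, examine their localisation and partner binding in cells.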